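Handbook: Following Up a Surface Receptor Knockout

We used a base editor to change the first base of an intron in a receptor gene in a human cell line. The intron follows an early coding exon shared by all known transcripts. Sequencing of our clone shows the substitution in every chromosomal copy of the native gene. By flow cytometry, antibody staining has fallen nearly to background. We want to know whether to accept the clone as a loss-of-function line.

Fluorescence reflects the total correctly spliced message in a cell, so it depends on template number as well as splicing efficiency. Transfected reporters with consensus donor flanks can therefore stay positive after one donor change, and they need two hits to go dark. This receptor is expressed from its native chromosomal copies, with no plasmid excess. The usual reading applies: one donor substitution can readily explain the loss.

1. Stain the clone beside parental cells and a negative control under identical settings, so that background and full expression are both defined.

2. Record intensity as well as percent positive, because a gate can conceal weak residual expression.

3. Run RT-PCR across the affected exon and sequence the products. Exon skipping or a cryptic donor can sometimes preserve a protein that the antibody misses.

4. Check an independent clone, since clonal variation can also lower staining.

5. Accept the line if the protein is lost and the transcripts are disrupted. There is no reason to edit the second donor base.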